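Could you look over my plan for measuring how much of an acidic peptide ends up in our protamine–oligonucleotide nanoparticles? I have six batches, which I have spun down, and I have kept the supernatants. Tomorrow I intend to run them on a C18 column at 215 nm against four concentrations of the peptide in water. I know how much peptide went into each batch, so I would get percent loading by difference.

Add protamine to every vial first. An acidic peptide can linger in the HPLC and emerge in the next injection, especially without protamine, and a stronger gradient may not help. Your water standards could therefore read low, understating loading.

Mix 190 µL of each standard and particle-free supernatant with 10 µL of 1.5 mg/mL protamine. Confirm clear mixtures and separate peaks, and calibrate with pre-spike concentrations. This 75 µg/mL level rests on one peptide and system, so follow your highest spiked standard with a protamine-only blank. If peptide appears, try more protamine.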